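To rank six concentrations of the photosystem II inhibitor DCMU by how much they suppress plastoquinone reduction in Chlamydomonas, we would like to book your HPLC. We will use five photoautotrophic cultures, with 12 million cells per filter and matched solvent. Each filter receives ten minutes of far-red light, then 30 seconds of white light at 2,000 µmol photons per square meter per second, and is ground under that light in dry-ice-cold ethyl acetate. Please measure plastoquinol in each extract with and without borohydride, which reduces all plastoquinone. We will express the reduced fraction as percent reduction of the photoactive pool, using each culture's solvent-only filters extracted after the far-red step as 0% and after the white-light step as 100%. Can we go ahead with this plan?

Some of the plastoquinone in Chlamydomonas lies outside the photosynthetic chain, so the reduced fraction of a whole extract does not directly describe the photoactive pool. Your references deal with that. Borohydride gives the total in each extract, correcting for differences in recovery, and the inactive portion should change little in 30 seconds, so it drops out when you subtract the far-red value.

The references themselves might fall short of true extremes. Far-red light favors photosystem I and drains the pool, but Chlamydomonas also feeds electrons into it from stromal reductants. Growing without acetate limits that input, and ten minutes allows ample time for oxidation. If a little plastoquinol remained, a strong DCMU dose under white light could read below 0%. However, every dose within a culture has the same baseline subtracted and is divided by the same span, so their order would be unchanged. The same holds if white light does not quite reduce the whole pool.

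Such bright light could also let uninhibited photosystem II centers keep the pool largely reduced at low doses. But photosystem I is being driven as well, and progressively blocking the input shifts the balance toward oxidation. The response need not be proportional to the number of blocked centers, yet it should run in one direction. If two doses tie, that is a legitimate result for plastoquinone reduction under this light, and five cultures will show how well neighboring doses separate.

Finally, the pool turns over quickly enough that a dark interval before extraction could alter it. Grinding under the same light in dry-ice-cold ethyl acetate removes that interval, stops the enzymes and slows oxidation by air. Any small proportional loss of plastoquinol would affect your references too and largely cancel.

I am confident that this design can support the ranking you want, so please go ahead as planned and book the HPLC.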